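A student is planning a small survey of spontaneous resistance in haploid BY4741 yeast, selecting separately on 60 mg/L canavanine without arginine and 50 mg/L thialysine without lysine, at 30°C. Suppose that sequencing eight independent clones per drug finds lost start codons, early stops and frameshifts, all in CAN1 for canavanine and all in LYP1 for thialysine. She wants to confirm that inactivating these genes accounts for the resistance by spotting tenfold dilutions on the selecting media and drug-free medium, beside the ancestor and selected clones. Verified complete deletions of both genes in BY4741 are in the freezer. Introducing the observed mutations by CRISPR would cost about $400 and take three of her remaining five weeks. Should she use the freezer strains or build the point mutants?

The claim to test is that losing CAN1 or LYP1 function is enough to give the observed resistance. A complete deletion tests that directly, so I need a reason to think the selected alleles do something a deletion would not.

Missense changes might alter a permease's specificity, but these are lost starts, early stops and frameshifts. A downstream start or readthrough could leave some activity in an individual clone, yet varied disruptive lesions in eight of eight independent clones per drug point strongly to simple loss of function. That also fits the mechanism, since Can1 imports canavanine and Lyp1 imports thialysine.

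Could second mutations be responsible? At a typical rate of about 0.004 mutations per genome per division, and assuming 30 generations, I expect roughly 0.1 incidental mutations per clone, few of which would affect resistance. Even a tenfold higher rate would not explain why every clone hit the matching permease. That estimate omits changes such as aneuploidy, but her planned comparison already offers a check, since a clone growing clearly differently from the deletion would suggest something more.

I also need the freezer strains to be comparable. They are verified and in the same background. BY4741 makes its own arginine and lysine, so losing either permease should not prevent growth on the dropout media, and a standard deletion marker should not confer resistance to either analog.

CRISPR would show that particular alleles suffice, which is more specific than her question and hardly in doubt for lesions like these. It would take $400 and 60% of her remaining time, against about a week for reviving and spotting existing strains.

I am confident she should use the freezer deletions and spot them as planned. If they grow like the selected clones on the matching drug while the ancestor fails, she can conclude that inactivation accounts for the resistance.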